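Confocal Raman microscopy is meant to reveal how far liquid crystal molecules turn at each depth when a voltage is applied. But switching also distorts the focus, changing how much light is collected. Two depths can seem to respond differently when the gap is mostly optical.

Walking scores are meant to reveal tissue protection after spinal injury. Yet mice without alpha-synuclein can score worse while retaining more nerve fibres, probably through weak dopamine signalling. Both interventions have a side route to the readout, and repetition reproduces the error.

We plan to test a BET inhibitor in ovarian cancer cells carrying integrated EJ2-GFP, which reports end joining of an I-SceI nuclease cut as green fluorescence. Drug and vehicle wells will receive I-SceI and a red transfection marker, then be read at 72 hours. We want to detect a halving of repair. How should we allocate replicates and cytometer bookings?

A replicate calculation assumes that the signal shrinks along with the process. That can fail whenever the treatment also acts on the signal's source.

| Intervention | Wanted | Side route |
|---|---|---|
| Voltage | Reorientation | Altered focus |
| Gene deletion | Fibre survival | Probably weak dopamine drive |
| BET inhibitor | Repair | Possibly GFP without nuclease |

Birabresib, a BET inhibitor, produces such background in glioblastoma EJ2-GFP cells. Evidence goes no further than that pairing, but similar behaviour here would make extra replicates yield a precise underestimate of inhibition. A reference band corrects the Raman signal, whereas the red marker cannot cancel added green cells.

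Spend the first booking on four conditions: drug and vehicle, each with and without I-SceI, matched for dose and time. If background is unchanged, calculate replicates from the variation between independent runs. If it rises appreciably, devote the remaining bookings to pre-cut, non-replicating plasmids. Schedule two hours of pretreatment and a 24-hour reading, and double the wells so that every treatment has an intact-plasmid partner.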